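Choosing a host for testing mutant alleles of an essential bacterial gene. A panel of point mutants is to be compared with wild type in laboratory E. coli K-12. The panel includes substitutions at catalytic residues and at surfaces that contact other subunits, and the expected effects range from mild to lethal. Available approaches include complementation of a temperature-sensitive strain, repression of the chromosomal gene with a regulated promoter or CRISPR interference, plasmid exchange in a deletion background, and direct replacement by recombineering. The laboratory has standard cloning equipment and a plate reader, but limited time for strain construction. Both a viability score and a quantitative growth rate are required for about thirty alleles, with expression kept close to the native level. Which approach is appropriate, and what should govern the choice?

Use plasmid exchange in a deletion background. The deciding factor is whether another copy of the protein remains: temperature-sensitive or incompletely repressed subunits can outcompete weakly binding mutants for partners or, if the protein assembles with itself, hide defects in mixed complexes. This varies by protein, so check a few catalytic and interface alleles in the deletion before trusting a conditional host.

Build one deletion strain covered by a counterselectable wild-type plasmid, using sacB for example, and preserve downstream gene expression. Introduce each allele under its native promoter on a compatible low-copy vector, such as mini-F or pSC101. Score viability as colony counts with versus without counterselection, alongside wild type and empty vector. Confirm loss of the wild-type gene, then measure growth rates for three independent isolates.

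Use CRISPR interference, with guide-resistant alleles, to watch lethal mutants fail. Reserve recombineering for confirming a few subtle phenotypes.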